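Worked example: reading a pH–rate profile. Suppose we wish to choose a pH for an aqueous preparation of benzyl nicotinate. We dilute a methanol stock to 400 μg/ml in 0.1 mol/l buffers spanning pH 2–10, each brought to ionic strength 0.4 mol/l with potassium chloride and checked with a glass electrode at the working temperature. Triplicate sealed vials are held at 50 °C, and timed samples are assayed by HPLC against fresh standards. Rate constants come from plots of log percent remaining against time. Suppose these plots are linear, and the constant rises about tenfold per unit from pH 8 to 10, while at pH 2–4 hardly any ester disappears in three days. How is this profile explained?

The profile is explained by specific base catalysis: hydroxide ion hydrolyses the ester to nicotinate and benzyl alcohol, while the acid-catalysed and uncatalysed reactions are very slow over the range tested.

Each buffer holds the hydroxide concentration constant, so the ester disappears by pseudo-first-order kinetics and the log plots are linear. Where hydroxide attack on the carbonyl carbon dominates, k(obs) = k(OH)[OH⁻]. Each additional pH unit supplies ten times as much hydroxide, so log k(obs) rises with a slope of +1, as found from pH 8 to 10. At pH 4 there is ten thousand times less hydroxide than at pH 8. Water is a much weaker nucleophile, and even pH 2 provides too little acid to cause much loss in three days.

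Could the potassium chloride be shaping the profile through a salt effect? The primary kinetic salt effect depends on the product of the reactants' charges, and the ester is neutral at pH 8–10, so that product is zero. Any smaller effect of the medium is shared by all the buffers, because their ionic strength is the same. It could shift the constants slightly, but could not produce a hundredfold rise over two pH units.

The preparation should therefore be mildly acidic. About pH 4 is a sensible choice, since it lies in the stable region without being needlessly acidic.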